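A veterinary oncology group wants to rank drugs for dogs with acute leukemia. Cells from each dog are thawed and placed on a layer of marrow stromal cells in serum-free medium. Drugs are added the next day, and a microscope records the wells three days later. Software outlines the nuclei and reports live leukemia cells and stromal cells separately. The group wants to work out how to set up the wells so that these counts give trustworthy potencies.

Suspend the leukemia cells in screening medium conditioned on stroma for three days, and let that suspension form one third of the well volume.

The reasoning starts from the count. Observed cells equal true cells multiplied by the fraction that the software resolves. Dividing treated counts by vehicle counts gives true survival only if that fraction is equal in both. Primary leukemia cells added in fresh medium can detach the stroma into mixed clumps, making the fraction vary unpredictably between wells. Normalization cannot cancel that, so the layer itself must be preserved. Conditioning helps, for unknown reasons.

Rinse separate, 70% confluent stromal dishes with PBS and incubate them in screening medium for three days. Centrifuge that medium and use it immediately, undiluted. If wells seeded yesterday hold volume V, the addition A must satisfy A/(V + A) = 1/3, so A = V/2. For N cells per well, prepare a density of 2N/V.

Support is limited and comes from human cells. Compare both media with canine samples, expecting matching potencies where both layers hold, and repeat strongly detached runs.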